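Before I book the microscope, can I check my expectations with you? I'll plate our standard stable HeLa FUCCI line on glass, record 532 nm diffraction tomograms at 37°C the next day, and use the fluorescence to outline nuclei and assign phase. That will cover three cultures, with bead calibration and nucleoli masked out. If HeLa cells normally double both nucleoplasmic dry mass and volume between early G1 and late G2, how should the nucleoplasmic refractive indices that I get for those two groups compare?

Refractive index exceeds that of the solvent by an amount proportional to dry mass concentration. This relation was established on protein solutions and relies on weak absorption and a similar refractive increment, about 0.19 mL/g, across the solutes. Nucleoplasm meets those conditions well: it is transparent and mostly protein and nucleic acid, whose increments are close enough that DNA replication barely changes the average.

The reporters deserve a check, since they differ between phases and the orange one absorbs at 532 nm. However, even a few micromolar amounts to roughly 0.1 mg/mL, adding about 0.00002 to the index, against roughly 100 mg/mL of nucleoplasmic material. They would need to be tens of times more abundant to register, and their absorption is likewise negligible.

Bead calibration relies on compact spheres, whereas adherent nuclei are flattened, and missing illumination angles cause a shape-dependent underestimate. Both groups are spread interphase cells of broadly similar shape, so this bias should be largely shared. The very youngest G1 cells are rounder and still decondensing their chromatin, but they are also nearly dark in standard FUCCI. Outlining by fluorescence therefore starts the G1 group slightly later, which matters little if mass and volume grow together.

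The two groups should have essentially the same nucleoplasmic refractive index, probably around 1.35 to 1.36 as a rough estimate. Twice the mass in twice the volume leaves the concentration unchanged. The G2 nuclei will be larger and show about twice the volume-integrated index excess, with no appreciable change in the mean.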